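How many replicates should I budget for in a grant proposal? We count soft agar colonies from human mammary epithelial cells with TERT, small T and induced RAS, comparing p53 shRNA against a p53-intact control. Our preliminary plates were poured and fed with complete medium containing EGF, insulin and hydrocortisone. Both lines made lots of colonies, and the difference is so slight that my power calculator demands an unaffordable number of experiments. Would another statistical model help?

Redo the pilot before calculating power. Constant EGF, insulin and hydrocortisone can let p53-intact cells form colonies, so your medium may be shrinking the effect you hope to detect. Wash the cells and leave all three out of both agar layers and the overlay for the first three days, with RAS induced. Then resume complete feeds with inducer. This should lower control counts and widen the gap. The evidence covers only one system, so run your current schedule alongside. Base your budget on the effect and variability under the schedule that separates the lines.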